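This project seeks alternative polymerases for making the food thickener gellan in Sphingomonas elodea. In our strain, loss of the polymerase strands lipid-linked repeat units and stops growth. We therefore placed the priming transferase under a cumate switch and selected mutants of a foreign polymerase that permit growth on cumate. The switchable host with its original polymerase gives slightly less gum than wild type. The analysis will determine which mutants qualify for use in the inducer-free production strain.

Qualification will depend on performance with native control of the priming transferase. We will make no forecast from the slight difference in gum yield. That difference was obtained with a fully competent polymerase, and it does not show how much more activity a poor one needs to survive. A majority of candidates may be lost.

Preliminary records will cover gum-producing isolates whose alleles rescue again in fresh cells. Their gum per unit biomass, colony size and morphology will be set against both wild type and the switchable host with its original polymerase.

For qualification, the production strain will receive an inducible backup polymerase gene. Each candidate will replace the resident coding sequence, under the resident expression signals, while the backup is on to prevent enrichment of suppressors. Dilution plates will give colony sizes and plating efficiency, defined as counts with the backup off divided by counts with it on. Original and unmutated foreign polymerases will serve as controls. Final acceptance requires growth and gum after backup removal.

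Cumate rescue and native rescue will occupy separate columns for every candidate.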